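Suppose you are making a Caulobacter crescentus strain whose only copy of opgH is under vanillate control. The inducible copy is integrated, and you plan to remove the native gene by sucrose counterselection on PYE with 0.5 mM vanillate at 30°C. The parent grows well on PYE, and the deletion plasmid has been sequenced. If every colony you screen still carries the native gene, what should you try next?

Repeat the construction in M2G minimal medium at 30°C, keeping vanillate in the outgrowth and the plates. OpgH depletion strains can fail to be recovered in PYE yet be obtainable in M2G. This is easy to miss, because the finished strain grows like wild type in PYE with inducer. The cause is unknown, so do not assume that salted PYE will serve instead.

The difference has not been quantified, so check it as you rebuild:

1. Split the opgH construction and a neutral deletion between PYE and M2G, with identical inducer and selection.
2. Give the M2G plates extra time, since growth is slower.
3. Genotype about 24 colonies per medium. Counterselection also yields cells that keep the native gene, so colony counts alone tell you little.

If the neutral deletion fails too, troubleshoot the procedure. If only the neutral deletion is recovered, check complementation and construct toxicity. If M2G reproducibly gives more correct clones, build there and return to it when adding further alleles.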